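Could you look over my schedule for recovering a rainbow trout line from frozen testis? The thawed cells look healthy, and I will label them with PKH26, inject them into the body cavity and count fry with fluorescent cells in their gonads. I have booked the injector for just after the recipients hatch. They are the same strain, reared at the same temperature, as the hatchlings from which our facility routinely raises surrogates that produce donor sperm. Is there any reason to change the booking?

Keep your booking. Injecting very early is a problem when a species accepts germ cells better at a later stage. Senegalese sole is such a fish, and waiting until metamorphosis starts, around day 10 at 22 °C, can more than double incorporation.

Your recipients are trout, which have no flatfish metamorphosis, and your facility already gets working surrogates from hatchlings of this strain under these conditions. Inject just after hatching as usual, keep uninjected siblings to check survival and autofluorescence, and report the proportion of examined fry with labelled cells in their gonads.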